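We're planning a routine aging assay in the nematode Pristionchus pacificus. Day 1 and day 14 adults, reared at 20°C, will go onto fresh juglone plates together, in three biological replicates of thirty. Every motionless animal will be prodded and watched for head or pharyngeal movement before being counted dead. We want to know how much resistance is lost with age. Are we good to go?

People will worry about mistaking sluggish old worms for dead ones, but your scoring rule covers that.

I'd look instead at using the start of a life stage as its high point. Performance can keep developing after maturity, and a comparison that begins too early mixes that development with later decay. Should your day 1 animals still be gaining resistance, you would underestimate the loss by day 14, perhaps enough to declare that this species escapes it.

In C. elegans, juglone resistance can top out around day 3, and day 1 adults can do worse than day 12 adults. The mechanism is unresolved and labs don't all agree, so treat this as something to test in Pristionchus.

Before the main run, pilot your dose on days 1, 3, 5, 8 and 14. Time each cohort from its final molt, expose them all together, and count hourly. Put the same ages through paraquat and a heat challenge, which requires no uptake, to see whether the order depends on the stressor. Cut back to two ages only once you've located the peak, and make that your young group.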